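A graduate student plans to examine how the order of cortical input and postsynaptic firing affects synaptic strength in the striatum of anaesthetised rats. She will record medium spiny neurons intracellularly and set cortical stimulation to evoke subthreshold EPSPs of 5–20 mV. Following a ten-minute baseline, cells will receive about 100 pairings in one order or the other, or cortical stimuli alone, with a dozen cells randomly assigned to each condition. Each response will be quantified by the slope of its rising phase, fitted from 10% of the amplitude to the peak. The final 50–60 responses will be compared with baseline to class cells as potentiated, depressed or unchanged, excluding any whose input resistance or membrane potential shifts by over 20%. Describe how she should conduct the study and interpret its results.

She should run the study as planned and interpret differences from the stimulation-only group as effects of pairing, with a difference between the two paired groups indicating that order matters.

She should keep stimulus strength, test frequency and follow-up time constant, ideally record one cell per rat, and apply the exclusion rule blind to condition. For each cell, she should express the mean slope of the final 50–60 responses as a percentage of baseline and classify the change using a criterion set beforehand. The main analysis should compare these percentages across groups, with the counts of potentiated, depressed and unchanged cells describing the variability. Random assignment and the stimulation-only group account for recording time and repeated stimulation.

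Would peak amplitude or area give a different answer? That would require a substantial change in EPSP shape. For subthreshold responses in cells with stable resistance and membrane potential, a change in synaptic strength largely scales the waveform, so slope and amplitude move together, especially when the fit spans nearly the whole rise. A borderline cell might change category, but the same measure applies to every group and is unlikely to create an order effect. Area includes more late polysynaptic and inhibitory activity, making slope the more direct measure of cortical input.

A sustained rise relative to controls therefore indicates potentiation, a fall indicates depression, and different outcomes for the two orders demonstrate timing-dependent plasticity.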